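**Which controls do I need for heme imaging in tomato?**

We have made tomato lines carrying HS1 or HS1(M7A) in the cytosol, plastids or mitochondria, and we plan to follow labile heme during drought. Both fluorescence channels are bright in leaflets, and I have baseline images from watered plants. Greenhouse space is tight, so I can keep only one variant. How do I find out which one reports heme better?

**Best answer**

Compare the variants by turning the leaf's own heme synthesis up with 5-aminolevulinic acid (ALA) and down with gabaculine. A hemin soak sounds simpler, but without surfactant it can leave even a cytosolic sensor unmoved. Poor uptake is the suspected reason, and you could end up discarding good lines.

1. Cut discs from leaflets of the same age, using several plants per line. Young leaves show more labile heme, particularly in plastids.
2. Give one set 0, 0.5, 1 and 2 mM ALA in 20 mM Tris, pH 7.4, for about 24 hours in the dark. This precursor increases heme, which quenches EGFP.
3. Give another set 0, 125, 250 and 500 µM gabaculine for 24 hours, going higher if little happens. It blocks ALA formation, so quenching should ease.
4. For each region, divide summed EGFP intensity by summed mKATE2 intensity. Express that relative to the mock for the same variant and compartment.
5. Look for values below 1 with ALA and above 1 with gabaculine. Also confirm that bright and dim cells have similar baseline ratios.
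6. Keep the variant with the clearer dose response in both directions. That is often HS1, so don't favor M7A just for its lower affinity.

All three of your compartments are suitable for this test. If you add a nuclear line later, don't judge a variant by it, since nuclei hardly react to either compound. You also don't need confirmation from extracts, because total heme can hold steady while the labile pool moves. The ratios will give you relative changes only.

This advice rests on limited work in tobacco and Arabidopsis, and other labs report mixed outcomes. Run a pilot in tomato before throwing anything away, and include hemin and its vehicle to see how your leaflets handle it.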